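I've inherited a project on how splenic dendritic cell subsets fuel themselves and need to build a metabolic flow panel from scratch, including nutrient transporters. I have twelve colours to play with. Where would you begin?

I'd begin with the subset gates, then add metabolism.

1. Spend seven colours on viability, a dump (CD3, CD19, NK1.1, Ly6G, CD64), CD11c, MHCII, XCR1, SIRPα and Siglec-H, assuming mouse. These resolve cDC1, cDC2 and pDC.

2. Give the other five, on your brightest fluorophores, to GLUT1, CD98, CD36, CPT1A and ATP5A. Stain the last two after permeabilization, along with GLUT1 using a knockout-validated C-terminal antibody.

3. Titrate on spleen digested with collagenase D (1 mg/mL) and DNase for 25 minutes at 37°C, checking that epitopes survive. Stain about three million cells with Fc block, and run fluorescence-minus-one controls for each metabolic marker.

Expression only shows capacity, so pair this with SCENITH for fuel dependence or kynurenine uptake for amino acid transport. Cold surface CD36 staining can misrank fatty acid uptake in peritoneal macrophages, possibly by missing internal receptor, so check your dendritic cell ranking with BODIPY C16 at 37°C. Skip 2-NBDG, which reports glucose transport poorly.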